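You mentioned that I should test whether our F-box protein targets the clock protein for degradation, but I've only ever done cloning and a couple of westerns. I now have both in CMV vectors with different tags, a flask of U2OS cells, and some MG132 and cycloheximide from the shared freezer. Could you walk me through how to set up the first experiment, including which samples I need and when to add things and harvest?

First, test whether the F-box protein lowers clock protein levels and MG132 reverses this. Seed four wells of a six-well plate with 250,000 cells each. The next day, at about 70% confluence, transfect all four with 0.5 µg clock plasmid, adding 1.5 µg empty vector to two and 1.5 µg F-box plasmid to the others. Make one mix per pair.

After 24 hours, give one well per pair 10 µM MG132 and the other equal DMSO. Five hours later, rinse with cold PBS and lyse in 150 µl RIPA with protease inhibitors. Blot 20 µg for both tags and actin. Stick to this dose and time, since long, high-dose MG132 is toxic and in some cells lowers CMV-driven mRNA, which could hide a rescue.

A weaker clock band with F-box, restored by MG132, supports degradation. Then compare half-lives with and without F-box, harvesting 0, 2, 4 and 8 hours after adding 100 µg/ml cycloheximide.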